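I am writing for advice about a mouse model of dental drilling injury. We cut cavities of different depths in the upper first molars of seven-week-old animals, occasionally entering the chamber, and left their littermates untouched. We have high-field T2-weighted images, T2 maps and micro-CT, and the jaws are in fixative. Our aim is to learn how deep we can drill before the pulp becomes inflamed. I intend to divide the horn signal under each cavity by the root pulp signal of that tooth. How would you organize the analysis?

Your numerator sits in the pulp horn, which may be bright before any drill touches it. In young rats, healthy horns are routinely bright without inflammatory cells. If mice share this feature, your ratio will make untouched teeth look injured. Inflammation can also reach your root reference. The evidence comes from limited work on rat caries, so treat the following as a plan to verify in drilled mouse teeth.

1. Grade cavities on micro-CT as reaching middle-third dentin, inner-third dentin or pulp. Handle any teeth with open apices separately.

2. Chart horn brightness in the untouched littermates, saving some teeth for a later check. Make sure your voxels are small enough to distinguish the horn from the rest of the chamber.

3. Give most attention to distribution through successive slices. A bright horn that matches the littermates neither shows nor rules out mild inflammation. Extension through the coronal pulp suggests progression, even with unchanged peak intensity. A dark focus beside a perforation suggests severe inflammation, though drilling debris or blood could also darken it.

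4. Replace your ratio with the highest pulp intensity under the cavity divided by the highest deep masseter intensity on the same slice. An average would be lowered by any dentin you include. Draw tightly, or adjacent bright pulp will conceal a dark focus, and use your T2 maps to confirm that the muscle is steady between animals.

5. To quantify extension, try the proportion of coronal pulp exceeding a muscle-normalized threshold. Derive the threshold and normal limits from untouched teeth, and describe the measure as exploratory.

6. Confirm that the saved control teeth come out negative. Then stain matching sections for leukocytes, including CD68-positive cells, looking for infiltrates in the expanded bright areas and dark foci.

Base your safe drilling depth on the sections, because the first sparse infiltrate may leave the MRI looking normal.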